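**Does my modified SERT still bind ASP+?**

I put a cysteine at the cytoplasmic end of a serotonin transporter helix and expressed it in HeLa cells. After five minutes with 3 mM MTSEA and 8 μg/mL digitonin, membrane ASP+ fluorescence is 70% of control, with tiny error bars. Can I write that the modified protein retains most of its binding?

**Best answer**

Not yet, because that 70% may come from transporters the reagent never reached. Even millimolar MTSEA can fall short in lightly permeabilized cells. Run MTSEA curves from 1 μM to 5 mM while stepping digitonin from zero past 25 μg/mL. Compare each with cells given that digitonin dose alone, and confirm that those cells retain fluoxetine-sensitive membrane fluorescence. Use the lowest dose giving maximal inhibition with binding preserved. Your sentence is justified only if most binding remains once inhibition has plateaued with both digitonin and MTSEA.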